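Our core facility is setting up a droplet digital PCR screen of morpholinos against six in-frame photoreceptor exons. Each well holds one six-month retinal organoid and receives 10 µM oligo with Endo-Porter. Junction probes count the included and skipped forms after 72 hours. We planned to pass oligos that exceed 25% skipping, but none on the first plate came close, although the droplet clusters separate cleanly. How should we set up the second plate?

Move the pass-or-fail decision to day 28. Droplet counting measures accurately what is present at 72 hours, but these organoids may have developed only a small part of their eventual response. A useful oligo could miss your cutoff now and reach about a third skipped within a month, or upward of half if replenished weekly. Raising the concentration to 25 µM or beyond risks toxicity.

Retain 10 µM and monitor lactate dehydrogenase release. For each candidate and a control oligo, lay out replicate wells for single and weekly treatment, with separate organoids for harvest at one, two and four weeks. Keep ages matched and document medium exchanges. From the Poisson-corrected copy concentrations, compute 100 × skipped / (skipped + included).

Give candidates that are below threshold but still rising more time or doses. For those that pass, check total transcript and protein before phenotyping.

Little is known about how widely this timing varies between exons, so inspect all six curves before dropping the intermediate harvests from future plates.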